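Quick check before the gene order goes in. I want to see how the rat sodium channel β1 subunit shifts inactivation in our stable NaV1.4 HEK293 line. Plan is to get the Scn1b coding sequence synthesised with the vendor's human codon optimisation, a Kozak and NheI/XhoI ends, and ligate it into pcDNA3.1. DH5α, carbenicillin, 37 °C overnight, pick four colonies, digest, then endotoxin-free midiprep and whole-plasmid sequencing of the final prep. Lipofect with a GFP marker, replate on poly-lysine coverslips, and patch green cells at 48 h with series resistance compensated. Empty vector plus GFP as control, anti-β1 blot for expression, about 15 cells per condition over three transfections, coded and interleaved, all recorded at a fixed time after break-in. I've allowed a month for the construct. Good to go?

Sodium channel constructs have a reputation for rearranging in bacteria, which might seem to argue against DH5α at 37 °C. That problem belongs mainly to the large pore-forming α subunits, however, and NaV1.4 is already in the cell line. The β1 coding sequence is only about 660 bases and encodes a small protein with one membrane span. Ordinary cloning should work, four colonies should suffice, and sequencing the final prep would catch any damage. A month is reasonable.

Codon optimisation leaves the protein unchanged, including its signal peptide and glycosylation sites, so antibody recognition should be unaffected. NheI and XhoI give directional insertion in the usual pcDNA3.1(+) vector, and excluding internal sites is a normal part of the synthesis order. The absence of a fused tag also avoids interfering with trafficking or channel association.

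A more substantial concern is that the effect could be modest. NaV1.4 already inactivates quickly in mammalian cells, and HEK293 cells may supply some endogenous β subunit activity, so the dramatic acceleration seen in oocytes should not be expected. This limits the likely effect size without invalidating the comparison, because the empty vector control shares the same background. Some green cells may also lack β1, but plasmids delivered together by lipofection usually enter the same cells, so dilution of the effect should be small. The blot confirms expression across the culture.

Recording artefacts could otherwise imitate a shift of a few millivolts. Sodium channel inactivation drifts negative during whole-cell recording, but measuring at a fixed time after break-in makes that drift comparable between groups. If β1 increases current, voltage error could increase too, although series resistance compensation reduces it, and little current flows during most of the conditioning pulse that sets steady-state inactivation.

Go ahead with the order and the experiment as planned. Confidence is high for the construct and fairly high for the comparison, with the remaining risk being a true shift too small to resolve.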